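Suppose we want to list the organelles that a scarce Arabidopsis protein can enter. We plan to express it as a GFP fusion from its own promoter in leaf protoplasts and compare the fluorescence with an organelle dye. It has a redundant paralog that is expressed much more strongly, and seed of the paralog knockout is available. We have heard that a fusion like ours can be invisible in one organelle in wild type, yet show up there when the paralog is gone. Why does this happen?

Nobody knows the mechanism, but the procedure follows from how an image arises.

First, an organelle scores positive only when its fluorescence exceeds background. A blank therefore covers both absence and a small amount.

Second, that fluorescence can depend on the paralog. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP shows only in plastids, even with the laser saturating them, but also shows in mitochondria when BOLA4 is knocked out. Your pair may behave similarly, so transfect wild type and knockout together, match the imaging settings, and count cells above a threshold set from dye-only controls.

Third, it can depend on expression, since a strong promoter also reveals mitochondrial BOLA1. Add a UBIQUITIN10-driven fusion in wild type as a second test.

Finally, both tests alter the cell. They most likely expose a location that is ordinarily occupied at a trace level, although rerouting in the mutant and overflow from the strong promoter could also produce the signal. Image all three conditions, list each organelle beside the condition that showed it, and examine purified wild-type organelles before calling a new location normal.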